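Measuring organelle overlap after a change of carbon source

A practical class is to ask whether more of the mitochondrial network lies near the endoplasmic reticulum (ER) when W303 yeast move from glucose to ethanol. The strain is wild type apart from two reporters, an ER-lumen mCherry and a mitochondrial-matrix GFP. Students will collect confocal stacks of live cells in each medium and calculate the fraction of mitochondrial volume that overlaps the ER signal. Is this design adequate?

It is. A known difficulty arises when contacts are inferred from C-terminally tagged Mmm1, a subunit of the ER–mitochondria tether ERMES. In W303, about a quarter of cells bearing such a fusion show foci away from mitochondria, without detectable partner subunits. Here, Mmm1 is untagged and both signals come from the organelles themselves. Whatever produces those foci, they do not enter this measurement.

The standard procedure therefore applies.

1. Acquire whole-cell stacks with aligned channels, avoiding saturation in either medium.
2. Subtract background and segment each organelle in three dimensions, applying the same thresholding rule throughout.
3. For each cell, divide the volume shared by the two masks by the volume of the mitochondrial mask.
4. Compare the media across independent cultures, reporting organelle volumes alongside the overlap because mitochondria expand during respiratory growth.

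The result describes proximity at the resolution of the light microscope, which is what the class set out to measure. Run the practical with the existing strain.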